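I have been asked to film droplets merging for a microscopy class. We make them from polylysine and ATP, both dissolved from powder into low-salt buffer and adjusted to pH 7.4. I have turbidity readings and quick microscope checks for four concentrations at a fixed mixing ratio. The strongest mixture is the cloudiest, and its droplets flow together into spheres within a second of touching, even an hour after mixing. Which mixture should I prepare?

My first thought is to take the strongest, since more material should give more dense phase and more collisions. Is there any reason to hold back?

There would be with a sticky low-complexity protein dissolved straight into buffer. At high concentration, such a protein can stall as tiny droplets that cling without merging, and cloudiness becomes a poor guide. I would then start low and look for a narrow range where fusion works.

But my strongest mixture already fuses within a second, and it still does so after an hour. These droplets are free to grow at the very concentration I want to use, so a search at lower concentrations would gain me nothing.

I will prepare the strongest mixture with the same ratio and pH, load it into a passivated chamber, and seal it against evaporation. I will focus just above the coverslip, where settling droplets meet, and record fast enough to catch several frames of each merger. Filming within the first hour will do.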